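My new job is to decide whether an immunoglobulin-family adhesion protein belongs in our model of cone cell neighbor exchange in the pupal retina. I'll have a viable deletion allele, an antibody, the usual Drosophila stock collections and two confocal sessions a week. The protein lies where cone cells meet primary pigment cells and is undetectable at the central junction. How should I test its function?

I'm dealing with an outcome in which one contact grows at another's expense. Such outcomes probably turn on the balance of adhesion around the group. Take a component from everyone and the balance may hold, whereas taking it from a few may tip it.

The easy experiment, dissecting deletion homozygotes, could therefore show normal quartets and get this protein wrongly struck from the model. Its absence from the central junction would seem to confirm that verdict. But the rim can matter: losing Roughest from both primary pigment cells disrupts most of the quartets they enclose, even though homozygotes intercalate normally. I can't assume that my protein does likewise, so I need to check.

Before calling it dispensable, I must make neighbors differ, including the neighbors that don't themselves intercalate. I'll put the deletion on an FRT chromosome and induce small, marked FLP clones. For each ommatidium, I'll record whether neither, one or both cells are mutant in the anterior-posterior pair, the polar-equatorial pair and the primary pigment pair. After wild-type clusters have finished, I'll score each as old junction retained, four-way vertex, completed or abnormally sorted. Then I'll compare defect rates, class by class, with wild-type clusters in the same tissue and with the homozygotes.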